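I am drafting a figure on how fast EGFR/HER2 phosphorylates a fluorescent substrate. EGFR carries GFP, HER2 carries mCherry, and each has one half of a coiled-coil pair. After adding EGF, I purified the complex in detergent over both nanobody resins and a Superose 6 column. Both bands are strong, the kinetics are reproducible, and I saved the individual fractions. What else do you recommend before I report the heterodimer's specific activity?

Find out how much of that sample is heterodimer. EGF strongly favors EGFR homodimers, which can survive a purification like yours in roughly equal numbers with heterodimers. That mixture would still give two strong bands.

1. Calibrate both fluorophores against standards and measure R, the moles of EGFR per mole of HER2, in the exact pool you assayed. This matters most. Check your saved fractions for drift across the peak.

2. If only those two dimers are present, calculate the heterodimer fraction as f = 2/(R + 1). A ratio of three means half.

3. Assay EGF-bound EGFR alone under the same conditions. Assuming independent activities, use k_heterodimer = [k_pool − (1 − f) × k_EGFR]/f, with all rates per dimer, and propagate the error in f.

4. Replace EGFR's dimerization arm, precursor residues 266–281, with a flexible linker. This disrupts homodimers while leaving HER2 binding and phosphorylation intact. It has not been validated for turnover work, so determine its composition before comparing rates.

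Until then, label the figure as the preparation's activity, with the homodimer contribution undetermined.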